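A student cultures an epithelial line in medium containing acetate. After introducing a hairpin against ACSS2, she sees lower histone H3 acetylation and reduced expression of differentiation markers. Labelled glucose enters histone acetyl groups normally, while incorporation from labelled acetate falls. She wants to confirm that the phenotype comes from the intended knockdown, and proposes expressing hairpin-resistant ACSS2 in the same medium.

**1. When is ACSS2 with acetate an unreliable way to rescue differentiation?**

It is unreliable when it has to replace the citrate supply lost through SLC25A1 or ACLY depletion. The routes probably feed different acetyl-CoA pools. In airway basal cells with impaired citrate export, the bypass can reduce ciliation further, so citrate plus an uptake transporter is the better choice there.

**2. Does that concern apply to her proposal?**

No, because the enzyme she depleted is ACSS2 itself. Normal labelling from glucose also indicates that the citrate route is working. Her construct restores the very source that was lost, so she has no need for citrate or SLC13A5.

**3. How should she proceed?**

She should perform the ordinary add-back. She expresses resistant ACSS2 near its normal level, alongside empty vector and a catalytically inactive version, keeping acetate constant. After confirming expression by blot, she repeats the acetylation and differentiation measurements. Recovery with only the active enzyme shows that the phenotype is on target and requires ACSS2 activity.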